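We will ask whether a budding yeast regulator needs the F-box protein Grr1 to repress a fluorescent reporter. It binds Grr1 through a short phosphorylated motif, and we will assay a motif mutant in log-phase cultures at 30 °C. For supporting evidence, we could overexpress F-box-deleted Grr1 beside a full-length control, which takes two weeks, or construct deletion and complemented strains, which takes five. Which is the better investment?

The quicker option aims your second experiment at the same contact surface as your first. Corroboration is valuable when two methods have different ways of being wrong, but capping a surface and mutating it share one: each can displace other proteins that use it.

Here, truncated Grr1 could keep an unknown partner off the regulator just as the mutation does. Repression would fail twice, and Grr1 would look necessary even if it weren't. The full-length control might occupy the motif less, so its having no effect would settle nothing. This possibility is borrowed from HIV-1 Vpu and β-TrCP, where findings on ligase dependence conflict, and it needs testing in yeast.

Take the five weeks, since the shorter route supports only a requirement for the motif. Complete deletion also avoids the residual protein that makes surviving a knockdown inconclusive. Compare wild-type and mutant regulator in parental, deleted and complemented strains. Losing Grr1 changes growth and cell shape, so express each reading relative to the same strain without the regulator. Conclude that Grr1 is required if deletion reduces wild-type repression to the mutant's level and complementation restores it.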